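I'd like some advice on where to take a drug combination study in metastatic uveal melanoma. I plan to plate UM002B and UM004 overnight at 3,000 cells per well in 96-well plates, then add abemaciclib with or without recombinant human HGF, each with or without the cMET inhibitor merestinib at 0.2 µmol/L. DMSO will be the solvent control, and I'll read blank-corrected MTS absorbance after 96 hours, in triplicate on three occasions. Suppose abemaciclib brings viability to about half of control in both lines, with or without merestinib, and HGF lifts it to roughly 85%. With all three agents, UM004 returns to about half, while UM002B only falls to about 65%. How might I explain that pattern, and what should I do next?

Tracing the signal, I have HGF activating cMET, cMET supporting growth despite CDK4/6 inhibition, and the resulting cells reducing MTS.

Could merestinib simply be subtracting viable cells? It would need to remove roughly 25–40% of the signal, yet adding it to abemaciclib without HGF changes nothing. Added toxicity is therefore a poor explanation.

At the last step, MTS reports metabolism, and arrested cells can keep enlarging. HGF could thus raise the signal per cell, affecting the apparent size of the rescue. I would confirm it with counts, although the effect still depends on HGF and is still sensitive to merestinib.

My reading is that HGF blunts abemaciclib's effect through cMET in both lines. Merestinib removes essentially all of that advantage in UM004, but only about 20 of the 35 points in UM002B. Most likely, 0.2 µmol/L leaves some cMET signalling in UM002B. An HGF-independent bypass fits less well, since the residual protection appears only with HGF.

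Next I would titrate merestinib, roughly 0.05–1 µmol/L, keeping the HGF-free arms, and measure phospho-MET, phospho-AKT, phospho-ERK and phospho-RB alongside cell counts and EdU. If the residual protection disappears with phospho-MET, incomplete inhibition explains it. I would confirm with a selective cMET inhibitor or knockdown, then test the combination in xenografts supplied with human HGF, because mouse HGF activates human cMET poorly.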